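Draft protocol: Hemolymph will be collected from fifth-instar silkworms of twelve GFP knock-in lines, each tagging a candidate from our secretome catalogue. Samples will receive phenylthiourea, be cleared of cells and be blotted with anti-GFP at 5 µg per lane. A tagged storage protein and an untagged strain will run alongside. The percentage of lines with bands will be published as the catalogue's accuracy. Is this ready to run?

Comments: The final calculation treats every negative as a wrong entry, although the method is tested on only one very easy positive. Any method that favours some targets can pass such a test while overlooking many others. Storage proteins dominate hemolymph, whereas your candidates may be scarce, shed their tags or fold badly as fusions. The published accuracy would then be too low.

Such effects probably explain why this blot can miss half or more of circulating proteins in fly larvae. The loss in silkworms is unknown, so measure it before grading the catalogue:

1. Add at least five known hemolymph proteins with comparable knock-ins, spanning the candidates' abundance, size and processing, plus an intracellular GFP line.
2. Treat all lines alike. Require a repeatable band of the predicted size, absent from the untagged strain and stronger than leakage explains.
3. Calculate sensitivity as known proteins detected over known proteins tested. If none appears, troubleshoot first.
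4. Compare the confirmed count with twelve times that sensitivity, and publish both.
5. Record empty lanes as "not detected, inconclusive", even for highly expressed genes.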